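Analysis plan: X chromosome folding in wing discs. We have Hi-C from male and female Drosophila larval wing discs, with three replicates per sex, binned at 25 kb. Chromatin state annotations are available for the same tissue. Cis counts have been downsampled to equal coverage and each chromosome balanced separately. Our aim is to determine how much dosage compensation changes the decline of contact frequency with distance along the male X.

We will first estimate the effect of lacking a paired homolog, which coverage matching leaves intact. A lone fibre is probably more flexible, making relatively more distant contacts without any change in activity. We will simulate two X polymers tethered together, then rerun them apart and untethered, with identical chromatin states. Log contact frequency will be fitted against log separation over 50–375 kb. The unpaired-minus-paired slope will be our baseline for judging the sex difference. Because this prediction rests on one model, we will check whether inactive chromatin also decays more slowly in males.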